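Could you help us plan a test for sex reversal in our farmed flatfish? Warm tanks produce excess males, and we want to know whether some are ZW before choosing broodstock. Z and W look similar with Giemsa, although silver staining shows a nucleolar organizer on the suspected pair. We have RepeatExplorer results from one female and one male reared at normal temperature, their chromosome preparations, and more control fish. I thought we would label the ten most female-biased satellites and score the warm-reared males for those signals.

A quick screen with those ten could label ordinary ZZ males as sex-reversed. With one fish per sex, even the highest ratio, backed by megabases of excess, may come from an autosomal cluster that either sex can inherit. You could also miss your best marker, because autosomal copies dilute W enrichment and equal amounts can lie in different places on Z and W. Build the panel this way.

1. Normalize abundances to library size and calculate R = female/male. This approximates (A_female + Z + W)/(A_male + 2Z), where A is the autosomal amount.

2. Allow at most five probes for families with R ≥ 2, no male reads or R < 0.75. Start with the most abundant in each direction. Keep strongly female-biased families even below 0.02% of the genome, since they may be W-exclusive despite their noisier ratios.

3. Choose the other five or more regardless of R. This is the biggest change to your plan. Begin with families known from sex chromosomes in related fish, then those sharing a supercluster with ribosomal DNA, given your silver staining.

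4. Complete that group with clearly tandem families, including the most abundant and some at roughly 0.1–0.25%. The top families may distinguish the pair or simply mark every centromere, so test a few.

5. Hybridize several controls per sex, including both sequenced fish, whose karyotypes may explain misleading ratios. Record arm, position, site number and intensity. Where both sex chromosomes are labeled, orient their arms with a second marker in another color.

6. Accept only consistent differences, because Z sites also vary. Then score the warm-reared males, calling ZW only from the validated patterns.

The allocation is a judgment based on few species, and support for rare families is especially thin. If your pair is barely differentiated, no satellite may distinguish it, and that outcome would leave sex reversal unresolved.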